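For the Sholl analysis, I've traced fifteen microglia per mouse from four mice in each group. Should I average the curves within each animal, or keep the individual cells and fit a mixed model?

I'd keep the cells and fit a mixed model, although with fifteen cells from every mouse, averaging is also valid and should give much the same answer. Either way, your sample size is four mice per group.

1. Model intersections with group, radius and their interaction as fixed effects, using a spline with about four degrees of freedom for radius.
2. Include random intercepts for mouse and cell within mouse, and let the curve's shape vary by mouse and, if possible, by cell. Intercepts alone can make the interaction look far too significant.
3. Use a Poisson or negative binomial model, for example in glmmTMB. Fill in zeros beyond each cell's last intersection, since exports often omit them and this inflates the outer curve.
4. Choose one summary for your main test, such as area under the curve. In lmerTest, fit auc ~ group + (1 | mouse) with Kenward-Roger degrees of freedom, which should be six for two groups.

If the curve model won't converge, average within each mouse and use a repeated-measures ANOVA with the Greenhouse-Geisser correction, or Welch's t-test on mean area. Plot each mouse's curve and report the effect with its confidence interval. Should you need more power, extra mice will usually help more than extra cells.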